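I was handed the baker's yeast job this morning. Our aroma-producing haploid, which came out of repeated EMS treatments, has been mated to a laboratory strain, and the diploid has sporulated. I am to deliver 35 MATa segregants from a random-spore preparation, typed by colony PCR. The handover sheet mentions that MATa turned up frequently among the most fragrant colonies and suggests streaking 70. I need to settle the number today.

Seventy assumes that half the survivors are MATa. After so much EMS, a harmful mutation linked to MAT could spoil that, however randomly I pick. The fragrant colonies don't reassure me, since MATa could be enriched there yet uncommon overall.

I'll type 80 unselected segregants from this diploid, including small colonies, to get the actual fraction, p. Then I'll find the smallest n with np − 1.645√(np(1−p)) ≥ 34.5, using p's lower confidence limit, and divide by my establishment rate. If p is near one half, those pilot isolates still count.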